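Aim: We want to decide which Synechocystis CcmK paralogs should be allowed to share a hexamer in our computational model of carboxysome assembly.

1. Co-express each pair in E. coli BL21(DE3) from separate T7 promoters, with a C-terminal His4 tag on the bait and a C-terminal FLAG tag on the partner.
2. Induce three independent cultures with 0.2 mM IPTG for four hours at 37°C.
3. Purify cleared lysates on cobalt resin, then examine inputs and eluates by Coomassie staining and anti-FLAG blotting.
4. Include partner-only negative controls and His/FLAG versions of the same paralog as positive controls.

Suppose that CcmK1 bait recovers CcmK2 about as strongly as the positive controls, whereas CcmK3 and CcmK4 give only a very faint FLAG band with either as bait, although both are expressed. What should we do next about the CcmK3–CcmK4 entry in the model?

A faint FLAG band in both directions looks at first like reciprocal evidence against mixing, but I notice that both directions put a tag on the C terminus of every subunit. Those ends lie together on one face of a CcmK hexamer, where added histidines and the strongly acidic FLAG peptide could affect packing. Swapping bait and partner never frees either end. The same-paralog controls can show that a homohexamer tolerates the tags, and CcmK1 with CcmK2 shows that the method works for two very similar proteins. Neither tells me that the more divergent CcmK3 and CcmK4 interface would tolerate them.

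I also expect recovery to depend on composition. His4 is a weak handle on cobalt, so retention probably benefits from several tags binding at once. If mixed hexamers contain only one or two CcmK3 subunits, CcmK3 bait might wash off, while CcmK4 bait would bring down little FLAG among many CcmK4 homohexamers. A real association could then look faint both ways.

Failed expression is excluded by the inputs, although being present does not mean being able to assemble. Strong T7 expression at 37°C could leave CcmK3 misfolded or in small aggregates that survive clearing. Background binding to the resin is covered by the partner-only controls, provided the faint bands exceed them. Even then, a trace of partner could come from contact between separate hexamers, so I cannot count it as proof of sharing one.

I am fairly confident that this result cannot justify forbidding the pair, and much less sure whether the pair really mixes. I would mark the entry as unresolved and do one targeted repeat, co-expressing CcmK4 carrying an N-terminal, cleavable His6 tag with untagged CcmK3. I would induce at a lower temperature to give CcmK3 a fair chance to fold. After purification and tag removal, I would examine the hexamer fraction by native mass spectrometry, since that can distinguish mixed rings from two kinds of ring traveling together. Mixed hexamer masses would justify allowing the pair, while their absence despite soluble CcmK3 would make exclusion a reasonable working assumption.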